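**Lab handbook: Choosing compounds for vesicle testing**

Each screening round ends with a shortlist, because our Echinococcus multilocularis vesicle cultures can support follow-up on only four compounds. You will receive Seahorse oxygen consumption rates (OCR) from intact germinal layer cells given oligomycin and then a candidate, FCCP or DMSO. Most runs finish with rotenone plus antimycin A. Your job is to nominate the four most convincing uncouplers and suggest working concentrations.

These cells can respond to uncouplers while showing no response to rotenone plus antimycin A, so their final OCR cannot be assumed to be non-mitochondrial.

1. **Compare the inhibitors with vehicle, and verify the stocks on mammalian cells.** Only one laboratory has reported the insensitivity. A clear inhibited plateau would justify the usual correction.
2. **If OCR does not fall, omit the subtraction.** It leaves denominators near zero, letting noise decide the shortlist. Keep candidates whose effects survive the inhibitors, since real uncouplers may do so.
3. **Score each well as (OCR after − OCR before) / OCR before.** Use the readings bracketing the candidate injection, so each well is its own reference. Require a denominator well above cell-free background.
4. **Compare peaks and their concentrations across at least three independent experiments.** Include FCCP and DMSO on every plate. Equal peaks can conceal different potencies.
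5. **Nominate only compounds that also lower TMRE fluorescence per aggregate area.** Increased oxygen use needs this evidence of lost membrane potential to support uncoupling.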